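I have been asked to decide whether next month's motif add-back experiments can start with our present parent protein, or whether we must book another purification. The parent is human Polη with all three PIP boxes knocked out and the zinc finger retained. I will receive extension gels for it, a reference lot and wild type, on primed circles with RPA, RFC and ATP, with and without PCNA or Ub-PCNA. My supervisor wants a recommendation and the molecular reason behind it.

The schedule depends on my expecting the right pattern. A good parent protein extends less with PCNA, and less with Ub-PCNA, than it does without a clamp. If I waited for a lot that ignored PCNA or responded positively to ubiquitin, I could keep repurifying sound enzyme.

I'll start by confirming that wild type is stimulated, since otherwise the assay comes first. Then I'll check that the parent's no-clamp signal matches the reference and can show a decrease. I'll read its two clamp lanes against that signal. A flat or increased response would send me to verify identity and conditions.

As for the reason, I can say firmly that the ubiquitin-binding zinc finger needs at least one PIP box for net stimulation. I can't say why extension sinks below baseline, because that is unsettled. Loaded PCNA might limit access to the primer end, or RFC retained with it might be responsible. These gels won't distinguish the two.

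My recommendation needs neither explanation. If the controls hold and both clamps lower the parent's extension, we start the add-back work without another purification.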